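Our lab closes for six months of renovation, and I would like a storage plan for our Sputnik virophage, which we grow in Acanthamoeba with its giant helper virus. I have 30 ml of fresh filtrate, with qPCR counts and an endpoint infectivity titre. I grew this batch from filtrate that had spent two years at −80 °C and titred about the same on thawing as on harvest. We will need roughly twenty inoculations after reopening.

Aliquot the filtrate and freeze it at −80 °C, as you did before.

Storage becomes more involved when free particles do not survive freezing, as is reported, on limited evidence, for mavirus-like virophages. Those are archived by letting them integrate into a host and freezing cloned carrier cells. Your parent stock kept its infectious titre through two years in the freezer, which is much longer than you need. There is no reason to build a carrier line.

1. Use the same medium, tubes and freezing procedure as for the earlier stock.
2. Dispense about forty 0.5 ml aliquots, so that you have spares and each tube is thawed only once.
3. Record the harvest date, passage number, genome count and infectious titre.
4. Thaw and titre one tube before the closure as a routine batch check.
5. Divide the rest between two monitored freezers away from the building work, and store the amoebae and helper virus by your established methods.

When you reopen, titre another tube and calculate your doses from that value, since qPCR also counts noninfectious particles.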